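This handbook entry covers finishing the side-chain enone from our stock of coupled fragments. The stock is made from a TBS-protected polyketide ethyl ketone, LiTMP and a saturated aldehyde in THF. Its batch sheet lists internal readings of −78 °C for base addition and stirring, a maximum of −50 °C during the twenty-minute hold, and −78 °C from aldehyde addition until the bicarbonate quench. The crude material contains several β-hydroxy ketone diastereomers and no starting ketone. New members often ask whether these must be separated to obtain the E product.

The internal maximum of −50 °C is the reading that settles how to treat this stock. Complex ethyl ketones enolized with LiTMP above −30 °C can end up as roughly one quarter Z enone, which the elimination cannot be relied on to correct. This enolate stayed well below that range. Carry the diastereomers forward together in the usual way, and expect high E selectivity.

1. Chromatograph the crude material and combine all the adduct fractions. Several diastereomers are normal after cold enolization, and isolating each would spend time and material needlessly.
2. Dissolve the pool in THF at 0 °C, add 5 equivalents of DMAP and 4 equivalents of acetic anhydride, and stir for 30 minutes. Acetylation makes the hydroxyl into a better leaving group.
3. Quench with pH 7 buffer and purify the acetates. A neutral workup is gentle on the sensitive fragment, and purification removes residues that would consume base.
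4. Stir the acetates in THF with 35 equivalents of DBU at room temperature overnight. The base removes the α-proton, and loss of acetate gives the conjugated alkene. The TBS ethers tolerate these conditions.
5. Quench with pH 7 buffer again and take the customary crude proton spectrum. Integrate the β-vinyl region now, before a column can enrich either isomer. The E resonance should be close to δ 6.6, with any Z normally further upfield.
6. Purify the enone and compare it with an authenticated sample. If none is available, look for an NOE between the α-methyl group and the γ-protons, because a chemical shift alone does not prove geometry.
7. Calculate the yield from the original ketone so that all three reactions are counted. About 60–65% is typical.

File the batch sheet with the spectra. Nothing in this record calls for remaking the adducts or arranging a special E/Z separation.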